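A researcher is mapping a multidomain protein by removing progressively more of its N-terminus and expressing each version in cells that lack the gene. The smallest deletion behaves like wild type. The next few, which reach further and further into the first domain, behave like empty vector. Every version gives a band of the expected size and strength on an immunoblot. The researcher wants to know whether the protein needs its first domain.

Most people would stop cutting and call the domain essential. Consider, though, what each construct contains. Write the protein as D + R, the domain plus the rest. A cut inside D produces F + R, where F is a leftover fragment.

F + R can fail because R needs D, or because F misfolds, misdirects the protein or inhibits R. Both causes can give a normal band. Each further cut inside D leaves another F, so repeated failures cannot separate them. Their predictions differ when F is gone: if the fragment was responsible, activity can return.

The deciding construct is therefore R alone. Estimate where D ends from structure or conservation, and cut at several nearby points. Calculate 100 × (construct − null)/(wild type − null), plot it against endpoint, and confirm any rebound in independent isolates.

Even partial recovery shows that D is dispensable for some activity in this assay. Continued failure supports a requirement, especially if R accumulates and still binds a partner. How often recovery occurs is unknown, so R has to be tested.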